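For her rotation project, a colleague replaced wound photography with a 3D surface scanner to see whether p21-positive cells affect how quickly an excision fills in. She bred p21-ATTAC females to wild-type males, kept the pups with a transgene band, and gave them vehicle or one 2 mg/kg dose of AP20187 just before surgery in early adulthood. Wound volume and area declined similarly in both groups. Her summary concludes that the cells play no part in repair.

The conclusion is premature, because her cross yields only heterozygous carriers, which may make too little caspase to lose the cells. She should intercross them, identify homozygotes by genomic qPCR, and repeat the regimen with both genotypes.

The injection time should stay, since stored mRNA supplies p21 within roughly 90 minutes of injury. She should compare baseline-normalized scans on days 1–3 and stain for p21 protein at 24 hours, tallying dermis and epidermis separately. The dosage explanation is tentative and other labs' experience varies, so measured depletion must decide which animals are informative.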